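Can a model follow the data closely and still give the wrong answer? Consider fitting a free energy curve to simulations. If the permitted noise is locked at the sampling error, any other mismatch must be explained as real structure, and the curve becomes falsely bumpy.

Or consider memory for dots, which drifts towards certain parts of a picture. A model given a preset number of attracting points will position that many, merging neighbouring regions and misplacing them if the true number is larger.

Each time, the adjustable part makes up for an error in the locked part.

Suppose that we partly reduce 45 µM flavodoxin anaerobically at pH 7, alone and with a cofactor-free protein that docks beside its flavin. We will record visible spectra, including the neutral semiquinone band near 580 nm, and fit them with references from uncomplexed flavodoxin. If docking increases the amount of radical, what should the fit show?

The parts match as follows.

| Case | Locked | Adjustable | Possible mistake |
|---|---|---|---|
| Energy curve | Noise | Smoothness | False bumps |
| Dot memory | Number of points | Positions | Misplaced regions |
| Flavodoxin | Radical's spectrum | Concentration | Misjudged docking effect |

The fit should show the true increase if docking leaves the spectra alone. If docking weakens the band, expect a smaller increase, none, or a decrease. If it strengthens the band, expect an exaggeration.

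Partner binding can lower a flavin semiquinone's absorbance while raising its yield, but the evidence comes from one protein pair with an anionic radical. For this neutral radical, it is a possibility to test.

Prepare semiquinone by anaerobic dithionite titration and add the docking protein without further reductant. Compare the result with the dilution-corrected sum of the separate spectra, excluding radical loss by electron paramagnetic resonance (EPR). Then freeze matched samples with and without the docking protein, and obtain both yields from EPR double integrals, calibrated with standards recorded under the same nonsaturating conditions.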